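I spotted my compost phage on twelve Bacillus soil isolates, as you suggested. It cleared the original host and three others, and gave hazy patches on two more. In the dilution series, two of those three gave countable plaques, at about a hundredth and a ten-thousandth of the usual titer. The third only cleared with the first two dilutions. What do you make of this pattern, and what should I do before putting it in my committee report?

Your stock productively infects the original host and two other isolates, with efficiencies of plating (EOP) of about 0.01 and 0.0001. The third shows killing without evidence of replication. This is a very ordinary host range pattern.

- The two plaquing isolates probably have a partial barrier, such as restriction or poor adsorption. At 0.0001, the plaques could also be host range mutants. Either isolate could instead be hosting a second phage in your stock, which can persist even through three plaque purifications.
- Clearing only at high concentrations suggests lysis from without, abortive infection, or a bacteriocin or lysin carried over in the lysate. Very inefficient plaquing could also be hidden under the clearing.
- The two hazy patches are inconclusive. They could reflect weak killing, lysate carryover or lysogeny, so don't count them as hosts without individual plaques.

Before writing it up, I'd do the following:

- Repeat the dilution series on all six responding isolates with three independent cultures, always titering the same stock on the original host that day. Use full overlay plates for the final counts, as small plaques are easily missed in spots.
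- Spot a phage-free filtrate of the original host alongside. Clearing by this control points to a bacterial product, which is common with Bacillus, although a negative result won't exclude phage lysin.
- Pick plaques from both low-EOP isolates, grow them on those isolates and retiter. Then pass them once through the original host and test again. Improved plating that is lost after the return passage indicates restriction and modification, while a lasting improvement suggests a mutant or a second phage.
- Before publishing, sequence the stock and look for a second genome or particle type by electron microscopy. Both can miss a rare phage, so also test plaques from each host by PCR specific for yours, with uninfected lawn as a control.

If you need to settle the third isolate, infect a liquid culture at low MOI and see whether the titer, measured on the original host, rises above a cell-free control.

Only the repeats and filtrate control are needed for the committee. Report each isolate as productive (with EOP), clearing without plaques, hazy or unaffected, and give the detection limit. For now, you can say that the lysate formed plaques on three of twelve isolates, including its original host, and that its purity has not been independently confirmed.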